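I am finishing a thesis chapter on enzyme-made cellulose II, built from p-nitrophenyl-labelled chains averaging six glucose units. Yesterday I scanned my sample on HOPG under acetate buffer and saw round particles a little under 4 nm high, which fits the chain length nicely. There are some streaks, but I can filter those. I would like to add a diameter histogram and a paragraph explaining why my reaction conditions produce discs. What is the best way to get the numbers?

Repeat the imaging on mica before you write about discs. Graphite makes this material look round and soft, and streaks signal poor tracking that filtering cannot repair. On mica, expect rigid sheets of almost the same height. Your sensible thickness therefore confirms neither the diameters nor an effect of your reaction conditions.

Tonight, make a 4 mg/mL suspension in water and spread 60 µL across 1 cm² of bare, freshly cleaved mica. Allow 16 hours of air-drying at room temperature. Tomorrow, wash with deionised water, gently blow away drops with carbon dioxide, and ring the mica with nail polish. When that is hard, rehydrate under 220 µL of 50 mM sodium acetate, pH 5.0. Scan in tapping mode at minimal force (about 0.25 N/m, 5 nm tip).

Build the histogram from isolated sheets, with several profiles each, keeping those that match in both scan directions and on rescanning.

The support effect is only lightly documented, so show both images. State that the measured sheets were dried onto mica and rehydrated, and that drying's influence is unknown.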